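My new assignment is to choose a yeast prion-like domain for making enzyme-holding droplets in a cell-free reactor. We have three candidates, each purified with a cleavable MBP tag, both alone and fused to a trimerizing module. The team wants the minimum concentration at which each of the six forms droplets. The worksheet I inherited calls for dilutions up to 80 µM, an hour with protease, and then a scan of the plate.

Three of these constructs have no trimerizing module, so they depend entirely on weak contacts between disordered chains. Such proteins can sit fully cleaved and clear for 10–12 hours and then form droplets, probably because nucleation is slow. A scan at one hour would favor the fast constructs, and I couldn't even write "above 80 µM" for the others. A monomer peak on size exclusion wouldn't settle it, since that can persist through the delay.

The main change, then, is to incubate for at least 12 hours and compare all six at the same age, letting the slowest set the schedule.

I'll first concentrate the lone domains with MBP still attached and try to take their series to at least 300 µM. As soon as I add protease, I'll seal the chambers and put them at one constant temperature. Otherwise, overnight water loss could produce droplets at a concentration I no longer know. I'll run parallel digests on a gel so that I can tell incomplete cutting from slow condensation.

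I can keep the one-hour scan for kinetics, which may matter for the reactor, but the thresholds will come from the next day's images. The 12-hour figure comes from just one family of constructs and isn't a proven equilibrium time. I'll scan again at 24 hours and carry on if droplets are still turning up in more dilute wells. I'll also make sure that I'm counting round droplets, since yeast prion-like domains can form fibrils and aggregates.

For each construct, I'll give the team the highest clear concentration and the lowest with droplets, along with the incubation time, temperature and buffer. I'll label these thresholds apparent unless I can show that the supernatant concentration is stable and independent of total protein. If all six turn out to settle quickly, we can shorten later runs.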